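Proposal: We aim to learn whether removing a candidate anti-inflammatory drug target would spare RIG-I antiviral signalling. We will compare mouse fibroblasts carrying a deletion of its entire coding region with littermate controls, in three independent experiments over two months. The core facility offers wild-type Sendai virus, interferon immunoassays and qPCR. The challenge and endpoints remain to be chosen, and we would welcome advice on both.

Review: Many readers would ask whether a residual protein fragment could preserve signalling, but deleting the whole coding region rules that out.

My concern is that the hoped-for result is an absence of change, while the most accessible challenge carries its own inhibitors of the system being assessed. When a probe perturbs a network, the output that remains need not reflect every component's normal contribution. A healthy reading at one endpoint also says little about the others.

The facility's virus encodes the interferon antagonists C and V. Paired with interferon assays alone, it could make your target seem safe to remove when it actually supports antiviral defence. TRAF6 is overlooked in just this way in mouse fibroblasts. The evidence is limited to that adaptor, and antagonism is only a proposed explanation, so I cannot put a probability on your risk.

The proposal should state that undiminished interferon after wild-type Sendai does not show that RIG-I signalling is spared. Specify a side-by-side comparison with established C- or V-deficient strains at one dose and harvest time, plus Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Make IL-6 an endpoint alongside IFNα and IFNβ, and confirm any fall through IκBα transcripts, since NF-κB can fail while interferon holds up. Assess IRF3 dimerisation, but also follow the IRF7-dependent IFNα subtypes, meaning those other than α4, beginning well before 24 hours. For any defect, test whether restoring the target corrects it under the same stimulus, and whether the knockout controls viral replication less well. Reserve the word "spared" for normal results across this panel, and confine the claim to fibroblasts.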